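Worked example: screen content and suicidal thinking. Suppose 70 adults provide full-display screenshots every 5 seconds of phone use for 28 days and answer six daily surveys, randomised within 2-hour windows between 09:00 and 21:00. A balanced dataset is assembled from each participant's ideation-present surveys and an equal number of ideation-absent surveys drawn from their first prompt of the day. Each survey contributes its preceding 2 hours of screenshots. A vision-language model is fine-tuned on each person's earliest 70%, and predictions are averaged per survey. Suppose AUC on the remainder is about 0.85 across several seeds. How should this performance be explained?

Start with how the two classes were chosen. Every ideation-absent survey is a first prompt, so its screenshots fall between 07:00 and 11:00, whereas ideation-present surveys can come from any of the six windows. Full-display screenshots usually include the clock, and morning alarms and app habits also reveal the hour.

Could that account for so high an AUC? It would contribute little if ideation also occurred almost entirely at the first prompt, but nothing suggests that. If ideation is spread evenly, five-sixths of positives come later. A rule that only asks whether a survey is later than the first window ranks those correctly and ties on the rest, giving an AUC of roughly 5/6 + 1/12, or 0.92. The chronological split preserves this shortcut, as do averaging and changing seeds.

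The 0.85 could therefore come entirely from recognising time of day, and it does not establish that screen content tracks suicidal thinking. Resample negatives to match positives by person and prompt window, mask the clock, retrain, and compare against a time-only baseline.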